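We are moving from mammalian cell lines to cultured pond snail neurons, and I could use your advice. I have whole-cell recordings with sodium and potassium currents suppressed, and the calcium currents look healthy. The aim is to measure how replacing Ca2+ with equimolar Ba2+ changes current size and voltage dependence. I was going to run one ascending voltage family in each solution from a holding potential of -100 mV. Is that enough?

First find out whether identical pulses give identical Ba2+ currents. Snail neurons are among the few preparations in which Ba2+ current has been reported to shrink with successive pulses. If yours do this, a single ascending family will hide the loss inside the curve, understating later steps and making the amplitude ratio unreliable.

In Trichoplax CaV2, such decay persists through 60 s rests but stops when each test is immediately preceded by 50 ms at -200 mV. The mechanism is unknown, so you will need to test whether that remedy transfers to your neurons.

1. Repeat a +10 mV step every 30 s in each ion, and plot the peaks in order. If both series are steady, use your original plan. If both fall, suspect something else, such as general rundown.
2. If only Ba2+ responses fall, double the interval. Stabilization would point to accumulated inactivation.
3. Record from fresh cells in a Ba2+-only bath, to exclude anomalous mole fraction effects from leftover Ca2+.
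4. If the decline remains, program a short baseline at -100 mV, then -200 mV for 50 ms, then an immediate test step. Try 200 ms for the test, allowing the current to peak, and return to -100 mV.
5. Run the fixed pulses again with and without this prepulse. Success means constant Ba2+ peaks and unaffected Ca2+ peaks. Follow the leak closely, because the seals may suffer. If decay continues, its cause probably lies elsewhere.
6. Once it works, collect families from about -50 to +80 mV, placing the same prepulse before every step in both solutions. Leave 30 s between sweeps unless faster repetition proves stable.

Favor cells with small Ca2+ currents, around 100 pA if your preparation offers them, so that growth in Ba2+ adds little voltage error. Calculate ratios and midpoints only from recordings with stable responses.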